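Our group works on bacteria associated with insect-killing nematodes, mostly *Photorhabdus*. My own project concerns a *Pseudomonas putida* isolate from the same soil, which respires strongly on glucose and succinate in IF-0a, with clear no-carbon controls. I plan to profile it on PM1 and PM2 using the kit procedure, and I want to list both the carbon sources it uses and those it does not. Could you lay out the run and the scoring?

Use the kit procedure with IF-0a. Your group's *Photorhabdus* strains would call for more care, because that organism can respire so poorly in this fluid that usable substrates look negative. That is when you would compare fluids and try supplemented, modified M9. Your isolate is an unrelated bacterium that already respires strongly in IF-0a. Whether the *Photorhabdus* problem comes from inhibition or a missing nutrient, sharing its soil gives you no reason to change a fluid that works.

1. Streak the isolate from frozen stock onto the agar recommended in the kit protocol, check purity, and subculture it to obtain fresh colonies. Prepare three independent cultures on the same schedule.
2. Lift colonies with a sterile swab, avoiding agar carryover, and suspend them evenly in IF-0a.
3. Adjust the suspension and dilute it into IF-0a with the recommended dye, following Biolog's Gram-negative protocol. Keep the final cell density the same for every replicate.
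4. Dispense 100 µL per well into PM1 and PM2. Add no extra carbon source, since each test well supplies its own.
5. Incubate at the isolate's usual growth temperature, typically 30°C for this species, and record color for 48 hours.
6. Check that the A1 negative control stays low on each plate and that glucose and succinate respond on PM1. Repeat any run that fails these ordinary checks.
7. Compare every well with its own plate's control, using one measure, such as area under the curve, and a threshold chosen in advance. Retest wells that are borderline or disagree between replicates.

Report wells that are repeatably above the control as used, and those that consistently remain at control level as unused under these assay conditions. Order the standard reagents and go ahead with both lists.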